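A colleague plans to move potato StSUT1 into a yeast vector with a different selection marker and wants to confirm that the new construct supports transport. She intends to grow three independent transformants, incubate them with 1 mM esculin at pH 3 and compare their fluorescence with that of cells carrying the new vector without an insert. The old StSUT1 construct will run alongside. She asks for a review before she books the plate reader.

The plan is sound. The one point worth pausing over is the esculin concentration, because 1 mM can leave a working, low-affinity transporter such as potato StSUT4 at background. For that kind of protein I would suggest starting at 8 mM and pH 5 and, since labs report mixed results, checking once at both concentrations. Her insert is StSUT1, which has high affinity and gives uptake above empty vector at 1 mM. A different selection marker does not change the protein's affinity, and pH 3 suits it.

She should dissolve the esculin fully at 1 mM in 25 mM phosphate buffer at pH 3, avoiding high calcium. She should then pellet each culture, resuspend it in 200 µL of that solution and shake for 60 minutes at 30 °C. After spinning at 1,300 × g for five minutes, the cells need two washes with 200 µL of phosphate buffer to clear the external dye.

Next, she should resuspend them and read fluorescence with excitation at 367 nm and emission at 454 nm. Dividing by OD600 allows for any difference in cell density between cultures grown under the two selections. The background for each new transformant is the new empty vector, incubated in the same esculin solution.

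To confirm specificity, she can include 20 mM sucrose during uptake in a parallel sample, with 20 mM glucose and 20 mM sorbitol as separate controls. Sucrose should lower the signal clearly more than either control does.

The old construct is a well-chosen positive control because it makes the very protein being tested. Failure of both constructs would point to the assay, whereas failure of the new one alone would point to its cloning or expression.

I recommend that she book the reader and go ahead at 1 mM as planned.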